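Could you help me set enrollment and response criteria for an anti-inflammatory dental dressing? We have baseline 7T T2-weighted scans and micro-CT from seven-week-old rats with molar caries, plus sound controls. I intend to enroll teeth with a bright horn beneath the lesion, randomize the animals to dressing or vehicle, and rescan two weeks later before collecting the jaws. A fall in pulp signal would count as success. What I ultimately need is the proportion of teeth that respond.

Change both criteria before you randomize. Nearly every healthy molar would meet your entry rule, and a tooth that progressed to exposure could darken and be counted as cured.

For enrollment, choose unexposed inner-third lesions on micro-CT whose brightness extends, across adjacent slices, beyond the horn pattern of same-age controls. If you want to treat early pulpitis instead, enroll by middle-third depth and compare the arms histologically, because MRI cannot reliably identify that stage.

For response, look for the bright area retreating toward the normal horn pattern of nine-week-old controls. A horn that stays bright is not a failure, and peak intensity is unsuitable because it barely distinguishes sound from inflamed, unexposed pulp. Repeat the micro-CT, and count a dark zone at an exposure as probable severe inflammation.

You could quantify extent as coronal pulp voxels above a muscle-normalized threshold divided by all coronal pulp voxels, taking the threshold and normal range from sound teeth. Neither this fraction nor its shrinkage is a validated endpoint. Check that held-out sound teeth are negative, and confirm with CD43 and CD68 staining before reporting a response rate.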